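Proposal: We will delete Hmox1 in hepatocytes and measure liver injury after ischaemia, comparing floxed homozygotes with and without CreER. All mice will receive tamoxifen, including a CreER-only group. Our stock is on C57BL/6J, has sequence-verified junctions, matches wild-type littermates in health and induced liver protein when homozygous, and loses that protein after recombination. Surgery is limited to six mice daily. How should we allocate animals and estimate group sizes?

Review: Tamoxifen or Cre toxicity is the obvious concern, but uniform dosing and the CreER-only group cover it.

The sample size rests on a baseline that is itself engineered. Whenever preparing a control partly reproduces the treatment, the gap narrows and the study ends up underpowered. That happens with the Atf4 floxed allele MGI:4360510, whose cassette disrupts the first splice donor and leaves homozygotes deficient without Cre.

For this to affect you, the insertion would have to impair the gene before recombination. Your homozygotes are healthy and induce normal amounts of protein in the target organ, so that question is settled.

Keep the Cre-negative floxed littermates as your baseline. Calculate group sizes from the smallest worthwhile difference and the usual variation in injury, count each mouse as one replicate, and put two from each group on every surgical day.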